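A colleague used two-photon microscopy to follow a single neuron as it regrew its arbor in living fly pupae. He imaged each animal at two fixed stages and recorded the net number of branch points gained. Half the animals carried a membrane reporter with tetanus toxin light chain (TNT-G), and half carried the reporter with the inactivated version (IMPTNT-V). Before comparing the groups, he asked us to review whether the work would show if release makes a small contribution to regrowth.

Each gain in branch number is the sum of normal growth and whatever the expressed construct does to it. IMPTNT-V can itself change branching a little, possibly because some activity survives. Subtracting one group from the other removes any effect they share. For example, if the control moves growth a third as far as TNT-G does, a third of the total change disappears. Imaging each pupa twice does not solve this, because the construct is present throughout the interval.

The essential repair is a group that shows normal growth. We recommend these steps.

1. Raise reporter-only pupae alongside both toxin lines, with the same driver and genetic background, and image all three identically. Save microscope time by covering fewer regions while keeping both controls.

2. Score dendrites and presynaptic terminals separately, since one may gain branches while the other loses them. If the cell overlaps its partner from the other side, label just one.

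3. For each region, average the gains per animal to obtain R (reporter only), I (IMPTNT-V) and T (TNT-G). Give confidence intervals for the overall change T − R, the control's shift I − R, and the extra effect of active toxin T − I.

4. Accept the control as neutral only when the interval for I − R excludes shifts big enough to affect the conclusion. An intermediate I warns that T − I may be an underestimate. Equal shifts in I and T leave both residual activity and nonspecific effects open.

5. Confirm that differences in reporter brightness do not account for the counts.

6. Repeat with the potassium channel Kir2.1 before crediting neural activity. Dominant-negative Shibire would not settle the matter because, like the toxin, it disturbs vesicle trafficking and could hinder growth directly.

The control's effect is documented only sparsely, and its cause is unproven. No standard correction exists, so his own third group must supply the answer.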